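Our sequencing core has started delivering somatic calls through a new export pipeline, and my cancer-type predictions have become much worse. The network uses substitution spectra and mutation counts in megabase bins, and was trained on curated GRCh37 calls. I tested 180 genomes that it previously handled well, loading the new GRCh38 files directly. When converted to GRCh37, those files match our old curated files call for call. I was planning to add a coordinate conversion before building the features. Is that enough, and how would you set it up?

Add the coordinate conversion as you planned, and rebuild the features on GRCh37. A collapse after a pipeline change can come mostly from one recurring, context-specific false substitution, but that requires the new files to contain false calls that the curated ones lack. Yours match call for call after conversion. Searching for a substitution class to remove would only discard accepted mutations.

The build difference gives you a direct explanation. The same mutation generally has different coordinates in the two assemblies, so it can land in the wrong bin. If your code fetches flanking bases from GRCh37 at GRCh38 positions, the spectrum will be wrong as well.

1. Record the exact reference, chromosome names, bin boundaries and feature order used in training. The network depends on all of them staying the same.

2. Lift each incoming file to GRCh37 with a tool that handles strand changes and checks reference alleles. Log any variants that cannot be mapped, since future samples may convert less cleanly.

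3. Recompute the trinucleotide contexts and bin counts from the converted calls, using the original normalisation.

4. Compare the resulting feature tables with the old ones for your 180 genomes. Identical calls should give identical tables before any random subsampling, so a discrepancy points to parsing or feature preparation.

5. Score both versions with the same network weights. If mutations are subsampled, use the same input order and seed, or average repeated runs. The predictions should agree apart from sampling variation.

6. Make the loader check the assembly and reject files whose build is missing or unexpected. Keep a few of these genomes as a standing test for pipeline updates.

Continue to use fully filtered calls for new samples. Once the features and predictions agree, you can resume work without retraining.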